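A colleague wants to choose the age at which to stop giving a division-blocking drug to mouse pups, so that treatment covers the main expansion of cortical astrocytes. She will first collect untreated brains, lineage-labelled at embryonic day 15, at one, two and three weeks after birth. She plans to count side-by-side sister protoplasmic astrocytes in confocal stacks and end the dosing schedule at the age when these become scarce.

Roughly a fifth of labelled protoplasmic astrocytes remain in close sister pairs from postnatal day 4 to day 21, even though clone growth plateaus after the first week. Waiting for pairs to become scarce would therefore keep her dosing well beyond the main expansion. She should stain the untreated brains for Ki67, add a day 4 group, and calculate the positive fraction of labelled astrocytes at each age and depth. The pairs deserve their own table, as a description of spacing. The dosing window should follow the fall in Ki67.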